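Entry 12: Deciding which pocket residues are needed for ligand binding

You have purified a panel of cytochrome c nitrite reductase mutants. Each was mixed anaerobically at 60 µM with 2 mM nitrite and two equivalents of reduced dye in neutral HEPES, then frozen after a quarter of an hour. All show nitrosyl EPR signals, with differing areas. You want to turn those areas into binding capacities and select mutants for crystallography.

**Likely problem.** Small areas may come from proteins that can bind a full complement of NO. When NO dissociates and the dye has run out, nothing restores the complex. Some mutants also need over an hour to accumulate it, possibly because gradual proximal ligand loss draws an unfavorable reduction onward.

**Remedy.** Flood the reduced samples with NO before ranking them. This opposes dissociation and can raise a signal two- to threefold.

1. Dissolve DEANO at 20 mM in oxygen-free dilute NaOH, at pH 11 or higher.
2. Let fresh enzyme, nitrite and dye mixtures react for half an hour.
3. Add one volume of stock to ten of sample, giving about 1.8 mM.
4. Cap, wait an hour and freeze without admitting air.
5. Doubly integrate nonsaturated spectra near 100 K against Cu-EDTA, correcting for dilution.

**Verification.** Support for this schedule is limited. Test each mutant at 10 µM with the same ratios in a capped 1 mm cell, and use the time at which its heme bands stop changing. Keep a donor-free EPR tube too, since added NO may alter the proportions of five- and six-coordinate forms.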